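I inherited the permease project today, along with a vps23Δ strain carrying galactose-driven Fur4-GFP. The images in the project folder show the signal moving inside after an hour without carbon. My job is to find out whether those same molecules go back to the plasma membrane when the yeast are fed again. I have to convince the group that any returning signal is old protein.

I am tempted to add cycloheximide, but it prevents detectable Fur4 return even in vps37Δ, an ESCRT mutant that normally recycles it well. I could manufacture a false negative. I will rely on promoter shutoff, with 90 minutes of galactose followed by 20 minutes of glucose before starving. Then I will refeed with glucose alone and track rims and uracil uptake for an hour, alongside vps37Δ. A matched sample gets 0.1 mg/ml cycloheximide, since I cannot assume the block extends to vps23Δ. Only the untreated sample tells me whether my strain recycles.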